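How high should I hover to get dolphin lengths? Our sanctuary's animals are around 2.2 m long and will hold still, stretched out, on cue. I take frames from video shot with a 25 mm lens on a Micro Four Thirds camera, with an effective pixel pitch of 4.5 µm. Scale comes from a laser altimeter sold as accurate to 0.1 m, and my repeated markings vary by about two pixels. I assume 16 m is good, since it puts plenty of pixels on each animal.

You will probably get lengths two to three times more precise at 40–50 m, with much the same mean accuracy.

Your lengths inherit the percentage error of each height reading. Over water, tilt and spurious returns can leave a 0.1 m laser performing more like 0.3–0.4 m. At 16 m, that contributes about 2%, whereas your two pixels contribute under 0.3%. Posture adds little when the animal is straight.

The two errors balance at H = √(Lfs/(kp)), where L is body length, f is focal length, s is effective height error and p is pixel pitch, all in metres, and k is marking error in pixels. With s = 0.35, you get 46 m. The advertised figure would send you to just 25 m.

That value of s is inferred from few animals, so estimate your own. Calibrate the lens, correct for tilt if the laser is fixed to the airframe, and smooth spikes from the log. Then measure a floating target of known length on separate hovers at several permitted heights. Where height error dominates, s is roughly the relative standard deviation multiplied by height.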